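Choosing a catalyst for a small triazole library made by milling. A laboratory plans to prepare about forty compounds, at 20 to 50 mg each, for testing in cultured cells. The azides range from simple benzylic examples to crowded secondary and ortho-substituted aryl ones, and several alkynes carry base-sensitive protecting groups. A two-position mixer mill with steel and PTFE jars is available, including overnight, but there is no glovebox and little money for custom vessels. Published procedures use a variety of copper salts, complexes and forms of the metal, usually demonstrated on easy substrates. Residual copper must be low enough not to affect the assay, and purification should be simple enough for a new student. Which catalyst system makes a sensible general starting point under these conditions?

I would start with copper(II) acetate (5 mol%) and sodium ascorbate (20 mol%), which are cheap, bench stable and need no added base. Use PTFE jars, since steel can plate out copper, with zirconia balls and ethanol (0.2 µL/mg), for 60 to 90 minutes at 25 to 30 Hz.

Trial the most crowded azide and most fragile alkyne first. For sluggish pairs, add 5 mol% TBTA or switch to air-stable (SIMes)CuBr. Copper powder or mesh suits especially sensitive groups, but can be slower and leaves more metal. Before rejecting it for a bulky pair, try 6 to 8 hours with and without one equivalent of sodium ascorbate, which may release Cu(I) from surface oxides.

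Wash each product in ethyl acetate with aqueous EDTA, then pass it through a silica plug. Colourless triazoles can still retain copper, so check representative compounds and all hits by ICP-MS, using a thiourea scavenger resin where needed.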